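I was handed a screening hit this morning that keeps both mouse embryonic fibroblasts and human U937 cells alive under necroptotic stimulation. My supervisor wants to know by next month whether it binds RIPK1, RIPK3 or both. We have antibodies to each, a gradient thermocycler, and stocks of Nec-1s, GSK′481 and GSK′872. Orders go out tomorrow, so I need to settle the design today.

My instinct is to run cellular thermal shifts with a reference for each kinase. But what would GSK′872 show? Despite its potency, I should expect endogenous RIPK3 to track vehicle in both species. If my hit did likewise, I would have learned nothing about binding.

So tomorrow I am ordering mouse and human kinase domains, since GSK′872 does shift and inhibit purified RIPK3. I will melt 6–12 µg in 25 µl with SYPRO Orange, titrating my hit threefold from 30 µM beside vehicle and 30 µM GSK′872. Then I will measure ADP formation by 10 nM RIPK3 with 10 µM ATP over four hours, using 1 µM GSK′872 for total inhibition. Two negatives, with the reference working both times, would let me call that domain probably untargeted.

The thermocycler can still answer the RIPK1 question, with Nec-1s for mouse and GSK′481 for human. I may probe RIPK3 too, as the missing shift has been examined in few lines, but only a reproducible shift would tell me anything.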